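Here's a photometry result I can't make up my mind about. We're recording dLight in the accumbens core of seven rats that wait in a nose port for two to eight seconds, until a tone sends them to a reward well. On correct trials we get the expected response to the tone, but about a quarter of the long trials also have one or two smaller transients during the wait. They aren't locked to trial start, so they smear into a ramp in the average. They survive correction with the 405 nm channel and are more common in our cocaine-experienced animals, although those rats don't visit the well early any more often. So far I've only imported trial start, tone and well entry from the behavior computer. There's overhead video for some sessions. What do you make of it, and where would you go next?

I suspect the rats are briefly pulling out of the port, or starting to, and then settling back in. Dopamine transients around those movements would have variable timing. When unpenalized, these false starts can far outnumber early well visits, especially on long waits, so cocaine-experienced rats could make more without ever reaching the well. Your three imported events wouldn't show that.

Import every port entry and exit, if they were logged, and check whether the program tolerates brief exits. Then work through these possibilities:

- If they are false starts, aligning to withdrawal or re-entry should sharpen the transients, and the ramp should shrink in unbroken holds. Also plot false starts and early well visits per trial against scheduled wait for each group.
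- If they accompany movements within the port, you'll need the video. Score about 50 trials with transients and 50 delay-matched trials without, blind to signal and group.
- If they reflect tone expectation, they should persist in still rats and become more frequent as the tone grows more likely.
- If they are residual artifact, look for matching deflections in the raw channels, since 405 nm is an imperfect control for dLight.

Compare transient rates per second of waiting, because long trials offer more chances for a transient. If exits weren't saved and the video is unclear, send the port beam signal to the photometry system and record a few sessions with a side camera.

For now, I wouldn't call the average a ramp, and with seven rats I'd show the cocaine difference animal by animal as preliminary.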